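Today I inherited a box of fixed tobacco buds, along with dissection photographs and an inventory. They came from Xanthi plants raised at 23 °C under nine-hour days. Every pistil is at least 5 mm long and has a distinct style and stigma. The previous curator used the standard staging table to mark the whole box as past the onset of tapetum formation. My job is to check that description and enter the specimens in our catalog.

The usual shortcut is to look at the pistil and read the anther's condition from the table, and its weakness is that a slowly changing feature can span several anther stages. Unfused carpels are the case I remember. Under short days they persist for about two days after the inner tapetum appears, so they cannot tell me whether it has formed.

That ambiguity belongs to pistils around a millimeter long or less. Mine are all at least 5 mm, with a style and stigma. In this cultivar under these conditions, the inner tapetum precedes fusion and the outer tapetum appears at about the time of fusion. These buds are well beyond both events, so the ordinary reading of the table is sound.

I will work through the box in the normal way.

1. I will match each vial to its photograph and inventory entry, resolving any missing or duplicated identifiers.
2. I will check the recorded pistil length against the scale bar and confirm that the photograph shows the style and stigma. This should catch copying errors.
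3. I will compare those features with the table and retain the description that the bud is past the onset of tapetum formation.
4. I will enter the cultivar, temperature, day length, fixative and storage location, then attach the photograph.
5. I will note that the assignment was made from pistil morphology, so that later users know what was examined.

The description says only that tapetum formation has already begun. Someone who needs a particular meiotic stage, or wants to know how intact the tapetum is, will have to examine the anthers. For this catalog entry, I have no reason to use up specimens by sectioning them or to reconstruct their ages. I can accept the curator's description and finish the records.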